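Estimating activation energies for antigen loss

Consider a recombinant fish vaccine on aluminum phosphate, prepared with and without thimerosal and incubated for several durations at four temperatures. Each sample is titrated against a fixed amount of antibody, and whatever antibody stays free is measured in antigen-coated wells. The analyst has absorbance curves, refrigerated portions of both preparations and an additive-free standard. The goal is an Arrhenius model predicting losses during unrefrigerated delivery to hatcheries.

A kinetic model inherits the errors of its calibration. It is tempting to read every curve against the additive-free standard, but dissolved thimerosal accompanies free antibody into the wells. It can lower the signal ceiling and change the slope, seemingly by acting on the coated antigen or antibody. Reduced signal then passes for retained antigen. This error can vary along the curve, so expressing results relative to time zero may still leave the rates wrong.

Each preparation must therefore be measured against its own unstressed 4 °C portion, with the same antigen, adjuvant, buffer and preservative. If those portions were omitted from the original runs, repeat the assays.

Reagent concentrations are first chosen by checkerboard titration, with dilution steps of roughly 1.5- to 2.2-fold. The two unstressed curves are compared without constraints, and antigen-free placebos are tested for interference. Samples and references are then blocked 1:1 for an hour in casein containing 0.05% Tween-20, diluted identically, and rotated with antibody overnight at 4 °C. Supernatants from a three-minute spin at 1,600 × g are assayed together.

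For nominal concentration x, each reference is described by

OD = bottom + (top − bottom)/(1 + (x/EC50)^slope).

Its plateaus and slope are imposed only on samples of the same preparation, giving percent remaining as P = 100 × reference EC50/sample EC50. Samples must follow that shape, known dilutions must return 80–120%, and relative standard deviations must stay within 20%.

If decay is first order, a plot of ln(P/100) against time has slope −k within the quantifiable range. Plotting ln k against reciprocal absolute temperature gives slope −Ea/R. Retention after a delivery lasting t is 100 × exp(−kt), using k at the delivery temperature.

Support for this calibration comes from brief heating of other antigens. Verify it for longer incubations, and test the prediction with vials held under delivery conditions.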